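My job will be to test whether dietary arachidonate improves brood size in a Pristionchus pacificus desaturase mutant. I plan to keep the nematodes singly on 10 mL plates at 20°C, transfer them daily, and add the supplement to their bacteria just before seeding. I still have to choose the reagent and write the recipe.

I will control the amount outside the animal, while the response depends on the amount inside. Wherever a poorly permeable layer separates the two, an effective agent can seem inert. I remember that the radical used to amplify magnetic resonance signals from fungal walls can do nothing until it is ground in, probably because soaking never brings it near the packed polymers.

My agent is the lipid, and my possible obstacle is the worm's membranes. I would err towards too little rescue, and might blame the small broods on something else.

I can't grind breeding animals, but C. elegans offers a lead. With this feeding method, 50 µM methyl arachidonate lowers dauer formation in daf-7;fat-3 worms and the free acid doesn't. Permeability is only the presumed reason, and I can only suspect that Pristionchus is similar.

I'll start with the methyl ester at 100 mM in ethanol, using 5 µL per plate for 50 µM over the agar, and then titrate. Free-acid and ethanol plates alongside should show whether form matters. Before reporting any negative, I'll measure the lipid in washed worms.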